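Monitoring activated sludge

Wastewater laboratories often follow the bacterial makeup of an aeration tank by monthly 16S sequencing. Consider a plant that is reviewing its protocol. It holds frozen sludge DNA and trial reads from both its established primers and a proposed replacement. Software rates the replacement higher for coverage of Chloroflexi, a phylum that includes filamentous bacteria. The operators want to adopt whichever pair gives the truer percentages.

The decision requires a separate measurement of the frozen DNA. Quantify Chloroflexi, the other abundant groups and total bacteria by qPCR in replicate, with plasmid standard curves and checks on efficiency and melting behaviour. For each group and primer pair, calculate

R = fraction of bacterial reads / (group copies / total bacterial copies).

Prefer the pair whose values lie nearest one, counting departures on either side that exceed replicate variation.

The software rating cannot do this job, because it does not reliably say even which side of one R will fall on. It describes reference sequences, while the reads reflect how the tank's own lineages amplify relative to each other. The established pair might already exaggerate Chloroflexi despite its lower rating, making other groups look scarce.

Recalculate coverage from unweighted mismatch counts as well as weighted scores, and see which agrees with the trial reads. The unweighted version may do better, though this has been little tested. If a discrepancy would decide the choice, confirm it by shotgun sequencing, since qPCR also depends on primers.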